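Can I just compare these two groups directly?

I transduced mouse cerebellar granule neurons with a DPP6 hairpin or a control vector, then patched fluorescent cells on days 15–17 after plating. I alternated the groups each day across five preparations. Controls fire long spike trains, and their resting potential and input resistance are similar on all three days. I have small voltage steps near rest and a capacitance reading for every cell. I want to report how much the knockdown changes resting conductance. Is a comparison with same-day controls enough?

A hasty analysis would get the uncertainty wrong by treating every cell as an independent experiment, when cells from one preparation share a history. With that allowed for, yes, the ordinary comparison is right.

Same-day controls fall short when these neurons are recorded at around 8–10 days in vitro. They are still changing electrically then, and DPP6 knockdown appears to alter conductance much less than it does at two weeks. No control can recover an effect that is not yet there. Your recordings come from days 15–17, however, and your controls show the steady resting properties and repetitive firing of mature cells. You have no reason to grow the cultures longer or adjust for age.

Calculate G = ΔI/ΔV for each cell, where picoamperes divided by millivolts gives nanosiemens. Average each group within each preparation, take the control-minus-knockdown difference, and report the mean of the five differences with its confidence interval. Show capacitance alongside it so that readers can judge whether cell size differed, and state the recording ages in your methods.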